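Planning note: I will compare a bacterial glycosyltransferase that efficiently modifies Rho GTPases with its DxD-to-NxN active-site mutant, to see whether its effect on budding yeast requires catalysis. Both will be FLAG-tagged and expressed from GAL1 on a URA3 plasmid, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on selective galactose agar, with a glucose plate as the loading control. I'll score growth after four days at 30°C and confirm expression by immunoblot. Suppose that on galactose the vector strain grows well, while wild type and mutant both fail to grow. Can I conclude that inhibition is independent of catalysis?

Good growth of the vector strain would rule out a problem with the galactose medium or the switch from glucose, and the glucose plate would exclude unequal loading. Three fresh transformants make a stray clonal defect unlikely. The immunoblot would show that both proteins are made, but it cannot show that the mutant is inactive, and your conclusion depends on that.

The DxD motif helps position the metal ion and sugar nucleotide. Replacing its aspartates with asparagines usually reduces activity severely, but need not abolish it. Your enzyme is efficient, GAL1 drives very strong expression, and yeast depends on limited pools of Rho1 and Cdc42. Yeast is also unlikely to remove the added sugar, so modified protein can accumulate until it is degraded or diluted by growth. If the wild type supplies a thousand times more activity than is needed to stop growth, a mutant retaining even one percent would stop it too. Those numbers are only illustrative, but nothing in your design excludes such a margin.

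The spot series would not reveal this difference, because it dilutes the cells while leaving the enzyme dose per cell unchanged. Two blank rows could therefore conceal a very large difference in potency. Toxicity through membrane binding, GTPase sequestration or protein burden is possible, but would give the same plates.

So no, there is a substantial risk that you would mistake residual catalysis for independence from it. I would repeat the comparison with a titratable promoter, such as an estradiol-responsive system, and compare growth at matched protein levels. Also check Rho modification in cells expressing an inhibitory dose of the mutant, for example by mass spectrometry. A mutant that needs much more protein and still modifies Rho would point to catalysis, whereas similar potency without detectable modification would support your interpretation.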